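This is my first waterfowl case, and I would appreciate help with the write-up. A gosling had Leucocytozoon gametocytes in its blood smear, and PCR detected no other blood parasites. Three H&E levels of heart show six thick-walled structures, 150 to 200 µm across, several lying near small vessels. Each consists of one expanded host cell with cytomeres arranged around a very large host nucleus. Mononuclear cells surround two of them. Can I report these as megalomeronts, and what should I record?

**Best answer:** Base the stage on the enlarged host nucleus you have already found, and report them as megalomeronts. That nucleus is the central body, and a Leucocytozoon parasite occupying one enlarged cell with a central body meets the criterion.

Staging takes more work when a big, walled structure shows cytomeres but no such nucleus. It might then be a collection of ordinary meronts inside a vessel, with the vessel wall passing for a capsule. One would stain for smooth muscle actin and look for a cellular lining, enclosed erythrocytes and branches. All six of yours have an identifiable single host cell, so that workup is unnecessary. Lying near vessels is unremarkable in heart muscle.

You can finish with the slides you have.

1. Match the profiles across your three levels and number each structure, so that repeated cuts through it are counted only once.

2. Measure the longest diameter and the width at right angles to it with a calibrated scale. Use the largest available profile, and say whether you included the wall. These are section measurements, which may fall short of the true maximum.

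3. Describe the wall, the cytomeres and the central body, noting any rupture.

4. Record where each structure lies and how the tissue has responded. Include the mononuclear infiltrates, along with any necrosis or hemorrhage you see.

5. Photograph a representative example with a scale bar, choosing a plane that shows the host nucleus and cell outline together. This lets a reader verify the stage.

Suitable wording would be: "The myocardium contains six Leucocytozoon megalomeronts, 150 to 200 µm in diameter, each within an enlarged host cell with a central body. Two are associated with mononuclear inflammation." Add the smear and PCR findings as support for the parasite's identity.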